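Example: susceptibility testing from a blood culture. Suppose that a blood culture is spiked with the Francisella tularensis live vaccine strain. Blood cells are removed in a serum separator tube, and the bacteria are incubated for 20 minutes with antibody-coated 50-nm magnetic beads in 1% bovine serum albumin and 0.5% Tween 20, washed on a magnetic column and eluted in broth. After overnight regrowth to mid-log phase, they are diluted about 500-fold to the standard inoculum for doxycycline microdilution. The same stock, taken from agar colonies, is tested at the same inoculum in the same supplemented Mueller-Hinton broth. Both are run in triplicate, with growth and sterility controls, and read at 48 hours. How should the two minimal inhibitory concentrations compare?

The two minimal inhibitory concentrations should be the same, or within one twofold dilution, which is the ordinary reproducibility of broth microdilution.

For the isolation procedure to shift the endpoint, beads, antibody, detergent or handling stress would have to keep affecting the cells during drug exposure. The intervening steps leave little room for that. The column wash removes most of the Tween and albumin, and the 500-fold dilution reduces any residue much further. Overnight regrowth allows several generations, so stressed cells recover and most of the bacteria tested are descendants that never went through the column. The beads and antibodies do not multiply with them, and a few remaining 50-nm particles could neither shield a cell from doxycycline nor bind a meaningful share of the drug. Capture by a surface antigen also gives no reason to expect selection for altered susceptibility.

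Both preparations thus enter the assay as the same strain, at the same density, in the same broth, and are read at the same time. The blood-derived preparation should give the conventional result.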